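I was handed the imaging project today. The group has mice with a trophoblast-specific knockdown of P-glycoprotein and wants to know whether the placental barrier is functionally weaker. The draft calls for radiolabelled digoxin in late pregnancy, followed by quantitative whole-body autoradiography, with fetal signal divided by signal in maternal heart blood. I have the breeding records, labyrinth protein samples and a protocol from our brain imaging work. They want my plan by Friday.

A quick result could label this knockdown functionally silent when much of the pumping has gone. The transporter sits between the mouse's two syncytial layers, and digoxin, being narrow and slow through membranes, probably moves from one cytoplasm to the other by gap junctions. Sharper images would not recover a difference that the tracer barely registers, and our brain protocol validates nothing here.

So I need a bulky, lipophilic substrate, and I will request paclitaxel. At day 17.5, total transporter loss should raise its fetal plasma ratio roughly sevenfold, whereas digoxin would hardly move.

I will begin at 3 µg/h subcutaneously for 48 hours and establish that levels are stable. Images mix bound drug, free drug and metabolites, so I also need parent drug concentrations in fetal and maternal plasma. For each group, at the same gestational age, I will measure binding by equilibrium dialysis and multiply the plasma ratio by fetal free fraction over maternal free fraction.

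Because the shortcut is still a hypothesis, I want an inhibitor arm to confirm that my readout responds.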